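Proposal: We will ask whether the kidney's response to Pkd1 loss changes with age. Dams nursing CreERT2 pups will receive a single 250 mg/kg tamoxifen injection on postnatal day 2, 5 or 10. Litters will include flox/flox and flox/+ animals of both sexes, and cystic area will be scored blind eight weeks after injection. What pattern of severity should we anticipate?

Review: The design uses an identical treatment to stand for an identical lesion in animals at different stages. Whenever the efficiency of a manipulation can vary along with the factor under study, a difference in outcome has two readings. The subjects may respond differently, or they may have been altered to different extents.

Here the manipulation is deletion through milk, and its measured efficiency at Pkd1 drops steeply. Expect around 30% of alleles on day 2, under 10% on day 5 and perhaps 1% on day 10, although that last figure is poorly determined. Pup growth is too small to account for this, and the cause is unknown. You should therefore anticipate milder disease in the later groups even if every mutant cell behaves alike, and you could mistake a shortage of mutant cells for a resistant kidney.

Please pilot each injection day, measuring Pkd1 deletion in Cre-positive flox/+ pups from several litters. A Rosa26 reporter may not track it. Comparing copies inside and outside the floxed region is too noisy for the last group, and can read low wherever excised DNA survives as circles, so confirm all three ages with a calibrated recombined-junction assay. Size the day 10 assay for 1% or less, using about 100 ng of DNA per well and merging wells to reach 100 positives. Then lower the early doses, and attribute differences to stage only between groups with comparable deletion.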